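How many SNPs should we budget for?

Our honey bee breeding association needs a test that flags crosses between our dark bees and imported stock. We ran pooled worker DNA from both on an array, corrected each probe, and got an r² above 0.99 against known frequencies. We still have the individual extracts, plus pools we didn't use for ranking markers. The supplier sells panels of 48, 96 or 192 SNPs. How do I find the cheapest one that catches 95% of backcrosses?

Simulating straight from those frequencies could make you buy too few markers. Array pools can inflate Fst through noise and probably through missed rare alleles. A high r² doesn't exclude this, and your spare pools share the problem.

First, type some bees individually and in pools, preferably ones not used for calibration. Calculate Fst both ways against the same comparison stock, genome-wide and for each candidate panel. The difference is your inflation. Several percent of panel Fst is plausible, but the evidence is too narrow to borrow a figure.

Next, replace zeros with ε and ones with 1 − ε. Start at 0.025, then tune ε to the true frequencies of alleles your pools missed. In both stocks, replace each frequency f with the first Beta(kf, k(1 − f)) draw that is nearer the other stock's value. Start at k = 200 and reduce it until panel Fst drops by at least your inflation.

Now simulate backcrosses, repeat with populations uninvolved in ranking, and buy the smallest panel that still reaches 95%. Treat the shifted frequencies as cautious planning values only.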